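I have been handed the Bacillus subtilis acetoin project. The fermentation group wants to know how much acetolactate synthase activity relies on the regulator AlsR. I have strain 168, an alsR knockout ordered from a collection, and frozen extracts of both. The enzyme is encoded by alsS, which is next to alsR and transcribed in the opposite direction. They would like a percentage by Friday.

I must find out exactly which bases this knockout lacks before I thaw anything. I will place its construction primers on the 168 genome and check the replaced stretch against today's annotation on both strands. If it reaches alsS or its control region, activity could vanish even if AlsR did nothing, and repeating the assay would never reveal why. In that case I will report a combined disruption, build a deletion within alsR that spares the intergenic DNA, and sequence its junctions. The percentage will have to come from that strain.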